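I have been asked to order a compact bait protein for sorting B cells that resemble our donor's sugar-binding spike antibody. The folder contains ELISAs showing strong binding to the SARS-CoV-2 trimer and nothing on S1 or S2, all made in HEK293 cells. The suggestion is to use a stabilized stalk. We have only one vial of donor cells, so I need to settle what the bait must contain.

I can't drop S1's domains yet. An antibody can miss a subunit and strongly bind a domain inside it, even from the same host. Few examples are known, so I'll check directly, running the N-terminal and receptor-binding domains beside the trimer.

A hit won't settle the bait, since fragments can offer glycans the antibody doesn't need on spike. I'll remove each of its N-glycan sites separately, complex-type included, then repeat damaging mutations in the trimer, singly and together. Unless trimer binding falls too, I'll sort with the whole trimer.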